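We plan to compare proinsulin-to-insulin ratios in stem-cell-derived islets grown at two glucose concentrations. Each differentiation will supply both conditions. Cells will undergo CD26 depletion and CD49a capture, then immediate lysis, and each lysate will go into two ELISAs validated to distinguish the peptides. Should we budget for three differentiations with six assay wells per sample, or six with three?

Cross-reaction between the peptides would be most people's concern, but your assays cover that. You are also letting surface markers stand for a cell type, which misleads whenever other selected cells contribute to the measurement. δ cells can accompany β cells through this sort. Reports are mixed, so anyone claiming purity or insulin content per β cell should check with insulin and somatostatin staining.

However, δ cells make neither of your peptides. Carrying them over dilutes both equally and leaves the ratio unchanged, and immediate lysis allows no further culture in which they could influence their neighbours.

Keep the sort as planned and choose six differentiations. Average the technical wells, calculate each lysate's ratio, and compare log ratios paired by differentiation.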